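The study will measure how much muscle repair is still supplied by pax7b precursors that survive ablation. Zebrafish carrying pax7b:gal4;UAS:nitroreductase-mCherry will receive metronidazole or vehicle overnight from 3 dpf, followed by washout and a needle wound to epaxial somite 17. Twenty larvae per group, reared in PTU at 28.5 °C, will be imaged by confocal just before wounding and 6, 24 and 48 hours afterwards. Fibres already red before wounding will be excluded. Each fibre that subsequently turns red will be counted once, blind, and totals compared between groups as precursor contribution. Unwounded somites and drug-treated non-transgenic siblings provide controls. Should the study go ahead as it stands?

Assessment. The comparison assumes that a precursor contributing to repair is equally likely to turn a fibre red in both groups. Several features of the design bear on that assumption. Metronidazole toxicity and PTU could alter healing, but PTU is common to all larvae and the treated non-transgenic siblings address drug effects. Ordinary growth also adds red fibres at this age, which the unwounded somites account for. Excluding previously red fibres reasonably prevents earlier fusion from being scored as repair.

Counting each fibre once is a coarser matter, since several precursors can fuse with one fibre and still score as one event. More fundamentally, must a newly red fibre have received any precursor? Treated larvae contain mCherry from killed cells, and wounding breaches fibre membranes. No control has both features, so passive entry would go unrecognised.

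Its occurrence cannot be predicted from the design. It has been observed in a small amount of experimental work with ablated larvae, in which wounded fibres can redden within hours and later fade, probably through uptake of released protein. Counting them risks overstating what survivors supply.

The scoring should change before the study goes ahead. Each fibre should be tracked through the planned images, with early, fading label reported separately and only lasting label gained at about 24 to 48 hours counted as repair. Time-lapse imaging of a few treated wounds will check whether those fibres arise by fusion.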